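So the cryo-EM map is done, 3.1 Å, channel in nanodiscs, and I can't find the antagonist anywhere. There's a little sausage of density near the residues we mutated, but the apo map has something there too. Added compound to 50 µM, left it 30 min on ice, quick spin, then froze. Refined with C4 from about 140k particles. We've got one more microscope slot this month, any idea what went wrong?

My first suspect is C4 averaging. One antagonist per tetramer would be diluted to quarter occupancy, or smeared if it binds on the axis. The sausage may well be lipid, since it is also in the apo map.

- Reprocess before using the slot. Symmetry expand, run focused 3D classification without alignment around the pocket, and refine locally in C1. Compare with apo at matched resolution and sharpening, looking for side chain movements. Check the pore too, since your mutations could act allosterically.
- Too little compound may have reached the site. Nanodiscs and plastic absorb hydrophobic compounds, and your spin may have removed precipitate. Repeat the preparation and measure the supernatant by HPLC or LC-MS.
- Binding may be slow on ice or require another channel state. Check whether inhibition needs agonist, particular ions or voltage, and confirm binding in nanodiscs by thermal shift or a direct assay. If binding is weak and the antagonist enters through the bilayer, repeat that assay in native-like lipids, since short, saturated ones such as DMPC may limit its access.

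If reprocessing shows nothing, include compound from reconstitution onward, top up to 100 to 200 µM if solubility allows, and incubate for 30 to 60 minutes at room temperature, keeping DMSO around 1% or below. Screen those grids beforehand and aim for two to three times as many particles. If you can't demonstrate binding, give the slot to a more soluble or tighter binding analogue.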